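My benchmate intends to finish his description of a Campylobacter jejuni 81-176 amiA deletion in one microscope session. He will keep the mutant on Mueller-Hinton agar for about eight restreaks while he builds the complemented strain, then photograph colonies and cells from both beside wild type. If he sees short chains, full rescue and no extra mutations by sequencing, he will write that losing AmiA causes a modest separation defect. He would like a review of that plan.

"Modest" would understate the deletion's effect. By five plate passages this mutant grows faster and has lost its longest chains, a change judged by eye and from micrographs rather than counted. Sequencing reveals no suppressor, and rescue identifies the responsible gene without establishing the original severity.

He should number his passages and book two sessions, imaging 24-hour growth, clumps included, beside wild type each time. The severity claim should come from the first session, held as soon as he has isolates, with the eighth-restreak and complementation results reported alongside.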